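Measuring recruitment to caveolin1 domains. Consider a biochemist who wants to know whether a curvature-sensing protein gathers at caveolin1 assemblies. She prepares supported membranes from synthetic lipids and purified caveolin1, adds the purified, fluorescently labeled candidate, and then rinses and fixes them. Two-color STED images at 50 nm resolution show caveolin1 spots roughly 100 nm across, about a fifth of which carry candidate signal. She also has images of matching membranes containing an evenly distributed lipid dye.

The meaning of partial overlap depends on what else the membrane contains. In cells, caveolae frequently adjoin clathrin coats, and a protein at the coat's edge can appear caveolar while passing randomization and membrane controls. Cellular work therefore calls for a clathrin channel. These membranes were assembled from purified components that include no clathrin, so two colors and the standard controls are sufficient.

Begin by locating the caveolin1 spots without viewing the candidate channel. Set a background threshold from membranes prepared without the candidate. Count a spot as occupied when candidate signal exceeds that threshold within about 75 nm of its center, and divide occupied spots by total spots.

Next, estimate accidental overlap by placing the same number of scoring circles at random on intact membrane, repeating this many times. Examine the lipid dye images as well. Folds or attached vesicles concentrate membrane, so the candidate should be more enriched at caveolin1 spots than the dye is.

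Then center and average about 100 spots, and plot the intensity of each channel against radius. A recruited protein should give a peak or ring related to the caveolin1 profile. View the occupied spots individually too, since the unoccupied majority weakens the average.

Conclude that the protein gathers at a subset of assemblies if its signal tracks caveolin1 and exceeds both controls in independent preparations. An occupancy of one fifth is compatible with that conclusion.

The result applies to this reconstituted membrane. Caveolin1 fluorescence does not establish that an assembly has a caveolar shape, and STED alone cannot reliably separate neck from bulb. Such questions need electron microscopy. Rinsing may also remove weakly bound protein, so an empty spot does not show that binding never occurred.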